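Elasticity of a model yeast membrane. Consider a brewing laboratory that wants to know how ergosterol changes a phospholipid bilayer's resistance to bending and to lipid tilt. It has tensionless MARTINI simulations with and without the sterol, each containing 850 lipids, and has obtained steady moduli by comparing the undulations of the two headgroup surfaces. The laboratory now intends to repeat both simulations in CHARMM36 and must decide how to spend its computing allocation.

The decisive choice is the width of each box. Two leaflets undulate together only below a decoupling wavevector, qd, and a small box has few modes in that range. Because qd depends on the force field, success in MARTINI does not establish an adequate all-atom size. In DPPC, qd is about 1.1 nm⁻¹ in MARTINI and 0.82 nm⁻¹ in CHARMM36. The required lipid count scales as 1/qd², so it nearly doubles. Prolonging a small simulation only resamples the same modes.

Treat each composition separately.

1. Estimate qd in the production force field, preferably from a pilot run. All-atom guidance is thin beyond DPPC. Abundant cholesterol can roughly double qd in MARTINI, but ergosterol in CHARMM36 needs its own check.

2. Calculate the side L = √(Na/2) from the total lipid count N and mean area per lipid a. Enumerate q = (2π/L)√(i² + j²) over integers i and j.

3. Choose N so that at least four distinct nonzero magnitudes fall below 0.9qd, with some margin. For orientation, CHARMM36 DPPC needs at least 1,500 lipids, and about 1,800 to approach 5% precision.

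4. Sample generously. Long waves relax much more slowly than in MARTINI, and several hundred nanoseconds may fall short.

5. Fourier transform the two phosphorus surfaces and form the cross-spectrum C(q) = Re⟨h₊(q)h₋(q)*⟩.

6. Fit L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴], adjusting qd along with the bending modulus κ and tilt modulus κθ. The final factor approximates decoupling to leading order. Reset the window from the result, and build a larger system if fewer than four magnitudes survive.

7. Assess errors by comparing modes of equal magnitude and varying the window. When qd lies near √(κθ/κ), it will trade off against κθ.

Agreement with MARTINI is no test of convergence, because the two models can have different moduli even when fully sampled.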